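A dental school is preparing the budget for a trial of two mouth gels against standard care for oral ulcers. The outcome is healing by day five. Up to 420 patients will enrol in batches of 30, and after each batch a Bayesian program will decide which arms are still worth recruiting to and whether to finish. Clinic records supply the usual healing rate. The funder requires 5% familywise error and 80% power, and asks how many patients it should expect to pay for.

The budget depends on how late the first look must be, so settle that first. A program that minimises expected loss recruits to the arms that most increase the expected probability of a correct final decision. It can therefore close a gel that looks convincingly good and still declare it effective. Familywise error can exceed 5% even with all 420 patients and an unchanged final rule, probably because lucky early estimates go uncorrected.

Simulate a single-stage trial of 420, and confirm adequate power with type I error to spare. Next, allow dropping but keep the total fixed. With both gels set to the usual healing rate, try first looks at 30, 60, 90 and onward until familywise error meets 5%. Recheck power.

Only then replay the simulated trials with early stopping, ending each when the best expected gain is at most C/Q, the stage cost divided by the loss from a wrong decision. Take the largest C/Q meeting both targets and validate it on fresh simulations. Budget from their average enrolment, with and without a real benefit, and state 420 as the ceiling.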